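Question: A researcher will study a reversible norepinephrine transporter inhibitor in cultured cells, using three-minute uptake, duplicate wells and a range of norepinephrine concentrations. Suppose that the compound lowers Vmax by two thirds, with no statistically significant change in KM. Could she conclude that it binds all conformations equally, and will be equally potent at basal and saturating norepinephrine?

Model answer: Both conclusions rest on an undetected difference, estimated from a signal that the treatment itself has weakened. There is also a reason for a difference to exist. Feeding a transport cycle drains some states and fills others, so a ligand that favours a filling state inhibits better as substrate increases.

Norepinephrine may fill the inward-facing state, as serotonin does in its own transporter, where a seemingly noncompetitive inhibitor can gain about threefold in potency. This depends on which step limits the cycle, and needs checking here. With just a third of the transport capacity left, the telltale KM decrease could escape notice. She would then overlook a state preference and underestimate potency at saturation.

Neither conclusion follows from falling Vmax and a statistically unchanged KM. She should report "apparently noncompetitive" until she has compared IC50 values from simultaneous full titrations at about KM/20, KM and 5 × KM, checking linearity and using one preincubation protocol. The low-to-high substrate IC50 ratio, given with its confidence interval, should be 1 for pure noncompetitive inhibition and about 20 for uncompetitive inhibition. An intermediate ratio would point to mixed binding, and require separate potencies for basal and saturating norepinephrine.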